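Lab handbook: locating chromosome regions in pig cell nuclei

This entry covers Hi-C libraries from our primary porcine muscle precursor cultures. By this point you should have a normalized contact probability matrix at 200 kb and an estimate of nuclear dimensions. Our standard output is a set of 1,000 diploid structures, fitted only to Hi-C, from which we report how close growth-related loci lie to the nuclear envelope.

1. Enter about 0.002 as the final interchromosomal cutoff, separate from the intrachromosomal setting. Do not settle for 0.008. Contacts found in just a few of the thousand structures are abundant enough to govern chromosome placement together, and deleting them skews radial positions.

2. Load contacts in batches, strongest first. Alternate assignment and coordinate optimization to convergence, so that each batch refines a settled model.

3. Finish every batch even when violations are scarce. That statistic cannot detect missing restraints.

4. Compare radial profiles and compartment separation between late batches and between independent runs. Larger changes between batches mean that the cutoff is still influencing the answer.

5. Check against unfitted imaging, TSA-seq or lamin DamID. Our default derives from idealized fibroblast simulations and may not suit a noisy pig library.

6. Add DamID and FISH restraints, if available, when interchromosomal capture is poor. They supply missing positional information.

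7. Recalibrate after changing resolution, structure count or software, because the value may not transfer. Rebuild a known population from its simulated map in triplicate at several cutoffs, and choose one that reproduces its radial profiles.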